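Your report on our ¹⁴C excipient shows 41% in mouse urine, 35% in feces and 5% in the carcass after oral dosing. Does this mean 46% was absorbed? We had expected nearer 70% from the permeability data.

Not quite. The 46% is best read as a minimum, provided that the carcass figure excludes gut contents and the urine wasn't contaminated by feces. It describes absorbed radiolabel, which may include breakdown products.

Your 70% remains possible, but these results don't establish it. The three figures total only 81%, and some of the remaining 19% could have been absorbed and exhaled as ¹⁴CO₂. That can happen in mice even when rats exhale almost none, but it has to be measured before we can count it. Some fecal label could also have been absorbed and returned in bile. Permeability data, for their part, give only an approximate prediction.

The first step is to check whether cage wash, separate tissues or expired air account for the gap. To settle absorption, I'd compare urinary recovery in mice after oral and intravenous dosing, with air trapping throughout. Bile collection, also with air trapping, is the alternative if intravenous dosing is impractical.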